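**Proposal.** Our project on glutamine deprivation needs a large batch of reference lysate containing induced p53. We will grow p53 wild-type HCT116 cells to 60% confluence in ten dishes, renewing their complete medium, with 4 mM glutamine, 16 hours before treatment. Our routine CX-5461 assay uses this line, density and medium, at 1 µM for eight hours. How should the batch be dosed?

**Review.** A customary dose in a starvation project made me pause, because an input that suffices for sensitive cells can produce no signal in less sensitive ones. Cells deprived of glutamine are an example. For unknown reasons, 1 µM can leave their pre-rRNA and p53 unmoved even though they keep making the signalling proteins uL5 and uL18, whereas about 10 µM can restore both effects. There, one must find the effective dose before claiming a downstream block.

That trap requires some difference between the cells being treated and those for which the dose was chosen. Your batch has none: the line, density and glutamine-containing medium are those of the routine assay. Give all ten dishes 1 µM for eight hours, harvest as usual, and pool the lysates.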